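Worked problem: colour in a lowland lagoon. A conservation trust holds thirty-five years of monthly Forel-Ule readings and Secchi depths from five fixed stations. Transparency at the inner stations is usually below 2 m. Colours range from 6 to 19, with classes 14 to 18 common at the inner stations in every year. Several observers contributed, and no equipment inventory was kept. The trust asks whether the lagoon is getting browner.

The Forel-Ule scale consists of two sets of standards, with Forel covering blue to green (1-11) and Ule covering yellowish to brown (12-21). Where early observers had only Forel, brown water was scored too low or left blank, and the arrival of Ule can imitate browning. The sign is a run of years in which turbid water almost never reaches 12.

Here, classes 14 to 18 are common at the turbid stations every year. The Ule set was evidently in use throughout, so no period needs excluding on this account. Analyse all thirty-five years in the ordinary way.

1. Check dates, duplicates and missing entries. Compare unusual readings with the field sheets, and retain them unless there is evidence of error.
2. Plot colour against time for each station. Confirm that coverage of stations and months is reasonably steady, since extra visits to brown sites would shift a pooled average.
3. Apply a seasonal Kendall test at each station. A rank test suits these data because the classes are ordered but need not be equally spaced. Within each calendar month, compare every pair of years, scoring +1 if the later reading is higher, −1 if it is lower and 0 if they tie. Sum the scores over all months.
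4. Assess that sum using a variance corrected for ties, which will be frequent. Allow for serial dependence if successive months are correlated.
5. Describe the size of any change through median classes and class frequencies in early and late years. A Sen slope can be zero in heavily tied data even when a trend exists.
6. Examine Secchi depth alongside colour to see whether transparency has also changed.

A convincing positive trend can be reported as a shift towards browner water at the stations concerned. Identifying its cause would require further measurements, such as dissolved organic carbon or suspended sediment.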